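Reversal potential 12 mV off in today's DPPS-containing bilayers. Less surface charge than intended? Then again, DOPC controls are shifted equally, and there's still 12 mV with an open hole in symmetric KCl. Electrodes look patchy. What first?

Electrodes first. With an open hole in symmetric KCl I should read zero, and there is no membrane to blame, so the 12 mV is an offset in the measuring circuit. The equal shift in DOPC agrees, and none of this points to missing DPPS.

I'll put both electrodes directly into one beaker of KCl. If the offset persists, I'll sand them clean, rinse, and rechloride them together in bleach for 15 to 30 minutes until evenly dark, then rinse well. Sintered pellets just need a light polish or replacing. I'm aiming for under 1 to 2 mV and stable for ten minutes.

If they read zero in the beaker, the salt bridges are next, so I'll remake them and replace the KCl in both electrode wells. If fresh electrodes and bridges don't help, I'll check the amplifier's offset setting with the model cell and look for salt creep on the connectors.

Then I'll null the remainder with an open hole in symmetric KCl, repeat one DOPC control, and recheck zero after each experiment. Gradient measurements still need their own junction potential correction. I can subtract 12 mV from today's values if the offset was steady throughout, but any run where it may have drifted needs repeating.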